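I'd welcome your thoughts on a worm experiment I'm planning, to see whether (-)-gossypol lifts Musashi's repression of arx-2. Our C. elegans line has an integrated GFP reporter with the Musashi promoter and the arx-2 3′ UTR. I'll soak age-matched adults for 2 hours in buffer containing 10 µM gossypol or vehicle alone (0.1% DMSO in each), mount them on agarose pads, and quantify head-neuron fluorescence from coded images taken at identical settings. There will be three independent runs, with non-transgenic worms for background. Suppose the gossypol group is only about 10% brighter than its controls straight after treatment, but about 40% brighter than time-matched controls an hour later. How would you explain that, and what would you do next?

The timing is best read against how GFP signal develops. Gossypol must enter the worm, reach the neurons and release the reporter RNA from Musashi. New GFP must then be translated and mature, which takes tens of minutes or longer, and it adds to a stable pool already present. Drug retained in the tissue can keep acting after the soak, so fluorescence should lag behind any change in translation.

Soaking in DMSO might itself shift expression, but both groups receive the same buffer, the same low concentration of 0.1% and the same wait. A vehicle effect is therefore shared, and would need a strong interaction with gossypol to generate a 40% gap. That is unlikely. Added autofluorescence is also an unlikely explanation for a neuronal signal that grows after drug removal, and treating the non-transgenic worms identically will account for it.

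The more substantial limit is that the reporter responds to its promoter as well as its 3′ UTR. Increased transcription from the Musashi promoter could also give a delayed rise. Gossypol's ability to inhibit Musashi RNA binding favours derepression, but this one line cannot separate the two.

The likeliest explanation is thus relief of repression, with the rise from 10% to 40% reflecting the time needed to accumulate fluorescent GFP. The next step is to repeat the treatment with the same promoter driving GFP with a control 3′ UTR, such as that of unc-54, and with the existing reporter in an msi-1 loss-of-function background. Derepression predicts little response from the control reporter, and a brighter baseline with little further drug response in the mutant. Reporter mRNA measurements would help assess transcription, and imaging at 0, 1, 2 and 4 hours after washout would locate the peak.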